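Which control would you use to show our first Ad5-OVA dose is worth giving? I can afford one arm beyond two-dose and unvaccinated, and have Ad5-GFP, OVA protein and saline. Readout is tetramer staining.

Use saline at the first visit, then Ad5-OVA when the two-dose group gets its second injection. The vaccinated arms then differ only in whether they had the first dose.

Ad5-GFP looks like the better match, but it raises anti-Ad5 immunity that usually blunts the CD8 response to the later Ad5-OVA, so two doses could win simply because you handicapped the control. It suits asking whether the first dose's effect is antigen-specific. The vector's effect varies between labs, so if you use that control later, check it against a saline-first arm. OVA protein tests a different priming regimen.

I would run it like this:

1. Inject on days 0 and 28, keeping the lot, dose and route constant. About 10^9 particles intramuscularly is a reasonable start, with eight to ten mice per arm mixed across cages.
2. Bleed on day 27 to confirm priming, day 35 to catch an early recall peak, and day 42 for the main comparison. Keep these bleeds small.
3. Stain with the H-2Kb OVA 257-264 tetramer, CD8, CD44 and a viability dye, using the unvaccinated mice to set background. Choose CD8 clone KT15 if you can, since 53-6.7 can increase nonspecific Kb tetramer binding.
4. Repeat around day 70 with absolute counts, to see whether any advantage lasts.

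If two doses beat saline followed by Ad5-OVA, the first dose earns its place. A tie is plausible too, because the first dose's own anti-vector response limits boosting.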